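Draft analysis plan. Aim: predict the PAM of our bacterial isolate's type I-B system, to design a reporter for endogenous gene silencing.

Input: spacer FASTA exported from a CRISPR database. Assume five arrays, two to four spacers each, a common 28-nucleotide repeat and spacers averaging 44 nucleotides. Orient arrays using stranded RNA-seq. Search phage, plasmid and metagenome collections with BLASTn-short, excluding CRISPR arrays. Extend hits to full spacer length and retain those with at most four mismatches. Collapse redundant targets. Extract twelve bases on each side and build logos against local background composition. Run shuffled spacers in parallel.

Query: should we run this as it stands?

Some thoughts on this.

Five arrays with two to four spacers each supply only ten to twenty queries. Many spacers have no recognizable target, so the logo may rest on a handful of independent hits. That limits confidence without invalidating the method. Orientation, matches to other arrays and redundant targets are already handled.

The lengths are harder to accept. Type I-B spacers usually run in the middle to upper thirties, so an average of 44 is about eight bases too long. One repeat plus one spacer totals 72 nucleotides, which could equally be a 36 or 37 base repeat with an ordinary spacer. With only three to five repeat copies per array, a degenerate terminal copy could lead the annotation software to shorten the consensus and assign the remaining repeat bases to the spacers.

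Would that matter? Eight misassigned bases would match a true target at about two positions by chance, contributing six mismatches against an allowance of four. Most perfect protospacers would therefore be discarded at the extension step. For the survivors, extra bases on the 5′ side would place the real PAM inside the supposed protospacer, outside the extracted flank. Shuffled spacers would not expose either failure, and an empty logo would look like poor database coverage.

Unusually long spacers remain possible, but misplaced boundaries seem more likely, so the plan should not run as it stands. First rebuild the spacer FASTA from the genome by aligning all repeat and spacer units in the same orientation and inspecting the spacer ends for nearly invariant columns. Reassign any such block to the repeat, tolerating divergence in terminal copies. If both ends are variable, keep the exported boundaries. The rest of the pipeline can then proceed unchanged.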